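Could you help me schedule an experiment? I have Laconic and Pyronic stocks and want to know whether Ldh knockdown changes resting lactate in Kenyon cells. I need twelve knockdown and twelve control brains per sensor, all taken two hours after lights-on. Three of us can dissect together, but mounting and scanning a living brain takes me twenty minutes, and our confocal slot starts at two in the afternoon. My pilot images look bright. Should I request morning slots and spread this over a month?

Your ratios arise from the sensor's conformation: binding the metabolite reduces FRET, so higher YFP/CFP means less metabolite. You might expect fixation to erase this, but resting genotype differences can survive brief cold fixation. Keep your afternoon slot.

1. Dissect in PBS at your chosen hour, alternating genotypes and keeping delays short and equal.
2. Fix every brain in ice-cold 4% paraformaldehyde for 35 minutes, rinse, and mount in one medium.
3. Excite near 458 nm, collect the sensor's own donor and acceptor emission, and remove background by linear unmixing.
4. Calculate YFP/CFP separately for γ and α lobes, with one value per brain for each.

First, bathe fresh brains in 40 mM lactate or PBS and process them identically. Lactate must lower the Laconic ratio before you can interpret a null result.

With knockdown, expect higher Laconic and lower Pyronic ratios in γ lobes and unchanged α lobes. That suggests γ neurons use Ldh to maintain resting lactate. Evidence for this approach is limited, so report directions of change without claiming concentrations.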